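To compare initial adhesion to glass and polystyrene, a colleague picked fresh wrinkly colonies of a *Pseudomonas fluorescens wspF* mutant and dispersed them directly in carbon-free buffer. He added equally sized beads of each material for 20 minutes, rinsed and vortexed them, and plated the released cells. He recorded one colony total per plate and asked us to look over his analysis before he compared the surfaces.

His totals are suitable. Separate counts of smooth and wrinkly colonies matter when this mutant has grown in shaken broth, where variants that shed costly matrix production can spread even overnight. His cells went straight from wrinkly colonies into 20 minutes in buffer without a carbon source, which gave such variants no opportunity to outgrow the rest. He should proceed with colony-forming units per bead = colonies × dilution factor × recovery volume / plated volume, and compare the materials across independently prepared suspensions.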